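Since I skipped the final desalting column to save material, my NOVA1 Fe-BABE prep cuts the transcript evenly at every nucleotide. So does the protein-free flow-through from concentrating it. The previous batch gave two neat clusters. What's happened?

You almost certainly have free Fe-BABE left in the prep. It generates hydroxyl radicals throughout the solution, giving an even ladder, and the cutting by your protein-free flow-through is the giveaway. Concentrating alone doesn't lower its concentration.

Pass the prep through a small spin desalting column equilibrated in cleavage buffer, twice if necessary, or microdialyse against three cold changes. Use low-binding tubes and the column's recommended loading volume to limit losses, and avoid glycerol, which scavenges radicals.

Then remeasure the protein and test it beside a fresh flow-through. The flow-through should be inactive and the two clusters should return. If only the protein still cuts everywhere, suspect loosely bound iron, so treat briefly with 1 mM EDTA and desalt again.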